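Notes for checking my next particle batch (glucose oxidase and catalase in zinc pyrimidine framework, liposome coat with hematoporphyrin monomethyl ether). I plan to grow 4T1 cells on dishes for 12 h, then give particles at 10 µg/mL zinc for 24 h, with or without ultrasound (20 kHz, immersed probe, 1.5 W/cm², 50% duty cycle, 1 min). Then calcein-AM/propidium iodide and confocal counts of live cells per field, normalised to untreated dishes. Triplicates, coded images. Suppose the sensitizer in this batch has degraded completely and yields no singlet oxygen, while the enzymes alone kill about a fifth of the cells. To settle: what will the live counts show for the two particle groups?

With the sensitizer inactive, it is tempting to expect about 80% of the untreated count in both groups. That requires the ultrasound to be harmless by itself, which is doubtful with a 20 kHz probe immersed over a monolayer.

Your 1.5 W/cm² corresponds to a pressure amplitude of roughly 0.2 MPa. That is often tolerated at 1 MHz, but at 20 kHz it is around or above the cavitation threshold of ordinary gassy medium. Collapsing bubbles and streaming can rupture membranes and strip cells from the dish, and you are giving 30 seconds of active sonication. Detached or fragmented cells lower the live count without ever appearing as propidium-positive, and normalising to unsonicated dishes leaves all that loss in the result.

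Heating is probably secondary. A 1 cm² tip would deliver roughly 45 J, warming 2 mL by about 5°C at most, which is too brief to kill many cells.

I would therefore expect about 80% for particles alone and clearly less, possibly far less, for particles plus ultrasound, probably with bare patches beneath the probe. The exact loss depends on probe distance and liquid depth, but a dead batch could look as though it works. Add ultrasound-only dishes and sonicated sensitizer-free particles with identical geometry, image fixed positions, and reduce the exposure until ultrasound alone spares most cells. Check the batch directly with a singlet oxygen probe under light, against fresh sensitizer.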